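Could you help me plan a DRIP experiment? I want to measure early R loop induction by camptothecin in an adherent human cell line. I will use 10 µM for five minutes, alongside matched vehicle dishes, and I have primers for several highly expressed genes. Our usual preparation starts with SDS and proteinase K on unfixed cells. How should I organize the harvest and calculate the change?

Build the harvest around a 15-minute washout. Although lysing at once seems the best way to catch an early response, it denatures topoisomerase I while the drug still holds it on broken DNA. The resulting nicks apparently allow induced hybrids to come apart, mainly in treated dishes, so a real increase can look like none.

1. At five minutes, discard the medium and wash with prewarmed PBS.
2. Leave the cells in drug-free medium at 37°C for 15 minutes to close the nicks. Time the vehicle dishes identically.
3. Replace the medium with room-temperature lysis buffer and scrape.
4. Include a hybrid-containing spike-in before immunoprecipitation.
5. Calculate N = locus percent input / spike-in percent input. Your fold change is N(treated) / N(vehicle).

The evidence for this exact interval is narrow, so pilot it beside immediate lysis and look for stronger induction after washout. State both times in your methods, as hybrids can change during recovery. If you need the level at precisely five minutes, crosslink then and perform ChIP for catalytically inactive RNase H1.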